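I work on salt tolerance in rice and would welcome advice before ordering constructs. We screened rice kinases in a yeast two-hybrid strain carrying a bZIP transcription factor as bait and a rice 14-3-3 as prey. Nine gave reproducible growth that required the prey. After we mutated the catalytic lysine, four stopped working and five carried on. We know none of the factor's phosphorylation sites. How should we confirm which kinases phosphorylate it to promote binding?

Order active and dead constructs for all nine. Cutting the five that carried on could cost you real regulators. Your prey belongs to a family that binds many kinases, and an enzyme that tethers it to the factor may sustain growth without the phosphorylation it normally also supplies. Their mechanism is still open. This warning rests on few cases, so test it with your rice proteins.

1. Co-immunoprecipitate each kinase form with the prey. Association makes tethering plausible without excluding catalysis.
2. Run the deciding comparison in mammalian cells, giving the factor active kinase, dead kinase or vector alone, with matched expression.
3. Immunoprecipitate the factor and calculate phosphoprotein stain over total protein. You need no site information.
4. Apply equivalent lysates to recombinant 14-3-3 beads and calculate the fraction of input factor bound.
5. Keep kinases whose active form exceeds both controls on both measures, beyond replicate noise. Call the others "not detected", since the stain can miss a single site.

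A role in salt tolerance will then need testing by perturbing the native kinase in rice.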